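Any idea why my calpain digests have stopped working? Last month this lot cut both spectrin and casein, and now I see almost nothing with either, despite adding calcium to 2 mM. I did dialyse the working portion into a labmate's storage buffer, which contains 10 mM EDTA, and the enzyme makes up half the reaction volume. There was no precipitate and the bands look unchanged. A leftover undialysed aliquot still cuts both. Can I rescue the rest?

Almost certainly the EDTA is taking up your calcium, and yes, the enzyme should be recoverable. At half the reaction volume, it brings in 5 mM EDTA against 2 mM calcium, leaving essentially none free. Calpain is routinely stored in EDTA, which protects it from autolysis.

- For your next digest, raise the calcium to 7 mM total, giving about 2 mM free. Calcium binding releases protons from EDTA, so use 50 to 100 mM HEPES or Tris at pH 7.5 and check the pH of a mock mix.
- For a lasting fix, dialyse at 4°C against two changes of at least 100 volumes of your original buffer, or 20 mM Tris pH 7.5, 100 mM NaCl, 0.5 mM EDTA and 1 mM DTT. A spin desalting column is quicker for small volumes.

Confirm it with one casein gel comparing dialysed enzyme at 2 and 7 mM calcium alongside the same amount of undialysed enzyme.

If recovery is only partial, add 2 to 5 mM fresh DTT, since the active-site cysteine can oxidise during dialysis. If it is still weak, some activity was probably lost in handling, so titrate it against the good aliquot and use more.

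Always add calcium last, with substrate already present, and keep it out of the stock, because activated calpain digests itself.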